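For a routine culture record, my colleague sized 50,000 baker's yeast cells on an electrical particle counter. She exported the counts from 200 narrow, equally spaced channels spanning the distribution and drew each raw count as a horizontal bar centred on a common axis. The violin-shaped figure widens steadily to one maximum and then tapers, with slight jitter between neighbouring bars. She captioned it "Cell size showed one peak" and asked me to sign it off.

The caption is sound. A lone bulge becomes doubtful when a density routine, such as default `vioplot`, may have smoothed over the valley between nearby modes, which can happen even with tens of thousands of cells. Her figure displays raw counts in narrow channels, so it is simply a finely binned histogram with no smoothing step to fill a valley. The slight jitter is expected from counting. She describes the observed shape and claims nothing further about the population, so I would sign off the record as written.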